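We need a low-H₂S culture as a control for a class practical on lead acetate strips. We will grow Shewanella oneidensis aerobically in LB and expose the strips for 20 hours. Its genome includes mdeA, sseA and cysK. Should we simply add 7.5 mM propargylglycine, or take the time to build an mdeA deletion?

You would be relying on an inhibitor to lower something that cells both make and use. That can backfire when it blocks removal and leaves the main source running. The cystathionine β-synthase inhibitor aminooxyacetate does raise H₂S in this species, most likely by stopping the cysteine synthase CysK from consuming it.

Your compound, however, inhibits γ-lyases, and the γ-lyase MdeA is the main source. With this organism, medium and dose, propargylglycine is known to cut staining to roughly a tenth or less.

Use the inhibitor, since a pale strip is all you need. Add it at 7.5 mM, hang 2% lead acetate strips above treated and untreated cultures for your 20 hours, and normalize staining to cell density as usual.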